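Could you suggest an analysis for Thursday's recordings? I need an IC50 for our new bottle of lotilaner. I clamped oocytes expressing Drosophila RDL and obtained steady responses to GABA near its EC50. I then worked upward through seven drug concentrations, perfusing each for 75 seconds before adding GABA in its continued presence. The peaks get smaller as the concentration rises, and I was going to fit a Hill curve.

Fit the Hill curve as you intended. Subtract the holding current, then express each peak as a percentage of that oocyte's last drug-free response. For each cell, fit remaining current = 100/[1 + (C/IC50)^h], where C is the lotilaner concentration and h is the slope. Check that your concentrations cover both ends of the curve and that the residuals show no trend. Average the log IC50 values across oocytes, and convert the mean and its confidence limits back to concentrations.

Lotilaner needs a different analysis when it reaches previously unexposed fly RDL at the same moment as low GABA. The first peak can then be about a third larger than control, with inhibition appearing only on later pulses, so each pulse must be treated separately. Your 75 seconds of drug alone means that first contact was over before you measured anything. There is no reason to expect an overshoot or to add a term for one.

Report the result as a preincubation IC50, together with the exposure time and GABA concentration.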